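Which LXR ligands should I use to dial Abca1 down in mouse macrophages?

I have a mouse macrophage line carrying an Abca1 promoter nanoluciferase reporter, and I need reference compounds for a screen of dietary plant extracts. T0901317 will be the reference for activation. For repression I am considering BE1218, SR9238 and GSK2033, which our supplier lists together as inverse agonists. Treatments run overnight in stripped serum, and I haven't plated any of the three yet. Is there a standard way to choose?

Choose your references from signed concentration-response curves measured in your own macrophages. A supplier's category cannot tell you the direction at your promoter, and neither can chemical resemblance, because close analogues favour different receptor-coregulator complexes. In astrocytoma cells, BE1218 can act as a partial ABCA1 inducer while its two relatives suppress. That picture rests on thin evidence, conflicts with earlier descriptions of BE1218, and may not carry over to mouse cells.

Start by titrating each compound alongside vehicle and T0901317, using the medium and timing of your screen. Begin at or below 1 µM, since some LXR ligands, including SR9238, can cause spurious nanoluciferase activation above that.

Next, convert each reading to 100 × (compound − vehicle)/(T0901317 maximum − vehicle). A plateau around 100 marks a full agonist, a smaller positive plateau marks a partial agonist, and a negative value marks a suppressor. Assign roles at your working concentration, and don't rank compounds whose differences fall within replicate error. Your repression reference must sit clearly below zero.

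For corroboration, measure SRC1 recruitment to LXRα and LXRβ by TR-FRET. Give more weight to LXRβ when predicting potency, although that relationship needs checking in macrophages. Even a full recruiter may induce only partially, so the cells decide efficacy. Test any non-recruiter against an agonist such as 3 µM 24-hydroxycholesterol. Don't substitute a corepressor assay, where SR9238 can resemble an agonist.

Then confirm your choices against endogenous Abca1 mRNA and viability, because dying cells also give less light.

Finally, word your conclusions carefully. A fall below vehicle could reflect antagonism of the cells' own sterols, so it does not prove inverse agonism. T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR, so an effect is not automatically due to LXR. Repeat the classification if you move to primary macrophages or another promoter.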